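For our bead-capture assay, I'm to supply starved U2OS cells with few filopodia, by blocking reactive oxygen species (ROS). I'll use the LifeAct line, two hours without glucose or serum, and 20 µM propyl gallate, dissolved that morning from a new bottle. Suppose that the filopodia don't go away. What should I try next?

A stale antioxidant would be everyone's first guess, but mine will be freshly made. I'm less comfortable about treating several chemicals as a single target. A scavenger may just turn one into another, and if the cell responds to the product, the intended blocker feeds the response.

These cells probably release superoxide, which crosses membranes poorly. Propyl gallate probably acts like superoxide dismutase, turning it into H₂O₂, which enters and signals. I could end up supplying cells with extra filopodia, and abandoning ROS as a target for no good reason.

At 20 µM, propyl gallate does increase filopodia in starved U2OS cells, so my next move is to destroy the peroxide with 60 µg/mL catalase in the starvation medium. I'll also give fed cells 0.2 mM H₂O₂ for two hours, which should induce filopodia, and add catalase to a starved dish containing propyl gallate, which should cancel the increase. If those agree, the bead assay gets cells starved with catalase alone.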